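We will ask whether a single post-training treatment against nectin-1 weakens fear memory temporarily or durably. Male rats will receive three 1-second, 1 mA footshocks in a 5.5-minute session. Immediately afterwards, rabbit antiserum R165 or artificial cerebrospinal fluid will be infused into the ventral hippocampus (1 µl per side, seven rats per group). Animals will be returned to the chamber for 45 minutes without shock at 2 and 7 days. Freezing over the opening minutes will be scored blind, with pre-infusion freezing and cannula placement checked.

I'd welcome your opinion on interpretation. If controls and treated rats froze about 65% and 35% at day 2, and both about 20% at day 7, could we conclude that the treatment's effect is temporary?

I start with what freezing measures, which is the fear expressed at that moment. A low score could mean a weak original memory, or a strong one suppressed by later learning that the chamber is safe. Forty-five minutes there without shock is a substantial extinction session, and scoring only the opening minutes does not undo the rest of the exposure. The day-2 score is unaffected, but the day-7 score comes after all of it.

Could extinction be large enough to close a 30-point gap? I think it easily could. Contextual fear from three 1 mA shocks normally persists well beyond a week, so a control fall from 65% to 20% is much more likely to be extinction than forgetting. Controls also have more freezing to lose, and 20% may be near the floor for previously shocked rats.

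So I imagine that the treatment's effect never wears off. Treated rats would begin at 35%, controls at 65%, and both would extinguish towards a similarly low level. That is exactly the proposed result. Recovery would be persuasive if treated rats rose towards controls that stayed high, but here the treated rats fall further. With seven per group, a modest remaining difference could also be missed.

I also wonder about comparing whole serum with artificial cerebrospinal fluid, since other serum components could plausibly impair the hippocampus. That limits attribution to nectin-1, although it does not explain the convergence.

I would not conclude that the effect is temporary. The data would show reduced freezing at day 2 and no detectable difference after extinction, leaving durability unresolved. I would use separate treated and control cohorts, each tested for the first time at either day 2 or day 7, ideally with preimmune serum controls. A deficit at day 2 that disappears in the day-7 cohort, with controls still freezing strongly, would support a temporary effect.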